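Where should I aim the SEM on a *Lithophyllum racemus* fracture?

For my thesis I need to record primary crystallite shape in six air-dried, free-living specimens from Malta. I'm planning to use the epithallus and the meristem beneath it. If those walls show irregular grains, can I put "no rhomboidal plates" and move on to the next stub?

That could miss plates your specimen has. In this alga they are regular in the basal hypothallus, even though crystallites look irregular in the perithallus and often the epithallus. Not every lab finds the same, so see for yourself in a few specimens: shoot all three tissues at matching magnification on each fracture, score without labels, and compare how often rhomboids are obvious. Accept clear ones at your planned spot. When it's ambiguous, try the hypothallus growing over an old reproductive chamber, viewing the outer crystallites face-on, before you change stubs.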